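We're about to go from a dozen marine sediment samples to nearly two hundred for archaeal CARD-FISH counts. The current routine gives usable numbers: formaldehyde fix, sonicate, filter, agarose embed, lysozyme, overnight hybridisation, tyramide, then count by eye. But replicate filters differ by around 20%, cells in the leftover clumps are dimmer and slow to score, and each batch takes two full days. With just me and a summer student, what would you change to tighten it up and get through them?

I'd fix the clumps first, since they probably drive both the scatter and the slow scoring. Try 10 mM pyrophosphate with 0.1% Tween 80, then several 20-second, low-power sonication bursts on ice. Vortex immediately before subsampling and filter in at least 5 mL for an even spread. If clumps persist, try Nycodenz separation, counting some pellets to measure losses.

Also compare lysozyme with proteinase K (start at 15 µg/mL for five minutes at room temperature) or 0.1 M HCl for one minute. Archaea lack the peptidoglycan that lysozyme attacks, so you may be undercounting. Test on three contrasting samples alongside your current method, then fix the protocol, rerunning the original dozen if counts shift.

Keep the overnight hybridisation, but process 25 to 30 pencil-labelled filter sections together and overlap batches. Filter and embed everything beforehand, storing at -20°C. Randomise samples across batches, with one reference sediment in each.

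Counting will be your bottleneck, so photograph 20 or more fields at preset positions and use a Fiji macro, checked against both of your manual counts. Aim for 400 positive cells where practical, since counting error alone is 5% there and 10% at 100. Duplicate every tenth sample. A 20% difference is fairly ordinary for sediment, so I'd be pleased with 10 to 15%.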